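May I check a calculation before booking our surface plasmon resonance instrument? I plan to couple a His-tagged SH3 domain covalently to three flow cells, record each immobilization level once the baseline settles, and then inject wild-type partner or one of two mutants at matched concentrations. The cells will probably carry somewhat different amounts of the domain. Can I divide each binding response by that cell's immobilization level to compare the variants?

Yes, you can. Dividing by bait becomes misleading when the partner changes the amount of bait you measure. In cobalt-bead pull-downs, for instance, more His-YfdR comes back with wild-type DnaA than with weakly binding F46A, and dividing by it understates their difference in recovered DnaA. Your domain is covalently attached and its level is recorded before any partner enters the cell, so the partner cannot have altered your denominator.

Follow the usual procedure:

1. Record the stable immobilization level of each cell in response units, using the same coupling chemistry throughout.

2. Inject the same concentration series of each variant, allowing the responses to reach a plateau.

3. Subtract the reference-cell signal and a buffer injection from every trace.

4. Divide each corrected plateau response by that cell's immobilization level. Point mutants have nearly the same mass as wild type, so they need no further adjustment for size.

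Plot these normalized responses against concentration and use the curves to compare your three proteins.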